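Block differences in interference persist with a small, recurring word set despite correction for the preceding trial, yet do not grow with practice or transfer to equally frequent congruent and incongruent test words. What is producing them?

Most likely each word retrieves the response from its last occurrence, often several trials back, which correction for the preceding trial misses. Responding is faster when that response is needed again. In mostly congruent blocks, these matches fall mainly on congruent trials, enlarging interference. This needs no practice and gives unbiased test words no advantage.

Evidence that this explains the whole effect is mixed, so check your data. Before exclusions, find each word's last occurrence within the block and code whether its response matches the current one. Drop first appearances and trials with an error on the current trial, previous trial or last occurrence. Fit the same trials with and without the match term. If the congruency-by-block interaction shrinks to about zero, retrieval is enough to explain it.

There are two other candidates:

- Contingency learning, in which people learn which response each word predicts, can be fast enough to look flat over practice.
- Item-specific control would mean that each word or colour triggers its own attentional setting, which also predicts no transfer.

If an effect remains, compare frequent and rare pairings within incongruent trials, if your lists contain both. An advantage for frequent pairings after adjusting for match supports contingency learning. For the next experiment, arrange for incongruent pairings of equal frequency and predictiveness to occur with both mostly congruent and mostly incongruent words. A remaining difference between those would support item-specific control. If matching is awkward, use many picture exemplars per response and test on new ones.

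Block-wide control is the weakest explanation, but check the confidence interval on transfer before dismissing it, since such effects are often only 10 to 20 ms.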